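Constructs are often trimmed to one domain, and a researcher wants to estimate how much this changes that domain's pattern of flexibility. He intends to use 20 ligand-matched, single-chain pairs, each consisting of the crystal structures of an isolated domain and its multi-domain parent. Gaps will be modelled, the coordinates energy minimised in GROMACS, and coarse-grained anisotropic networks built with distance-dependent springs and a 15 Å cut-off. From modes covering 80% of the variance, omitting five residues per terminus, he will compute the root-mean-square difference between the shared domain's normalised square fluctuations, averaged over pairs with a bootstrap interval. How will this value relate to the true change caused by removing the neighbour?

Each pair comes from different crystals, so could packing masquerade as tethering? Any unrelated difference tends to raise a root-mean-square measure, and averaging will not cancel it. However, packing usually shifts core Cα atoms by only roughly 0.5 Å, which barely alters the soft modes of a smoothly weighted 15 Å network. Lattice neighbours are absent from the calculation, ligands are matched, and the termini are excluded. Removing a whole domain, by contrast, deletes many interface springs and the interdomain motions. Adding roughly in quadrature to that larger change, packing contributes little. The value should therefore be a fair estimate of the average change, within the elastic network approximation.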